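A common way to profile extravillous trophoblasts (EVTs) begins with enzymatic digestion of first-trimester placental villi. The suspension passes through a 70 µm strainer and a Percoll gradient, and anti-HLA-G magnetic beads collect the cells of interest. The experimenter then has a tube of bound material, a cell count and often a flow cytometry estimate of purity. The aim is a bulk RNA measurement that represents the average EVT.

Start with what digestion produces. Besides freeing EVTs, it tears the syncytiotrophoblast into fragments about 25–80 µm across, each with roughly 5–15 nuclei. Many fit through the strainer, travel with trophoblasts in Percoll and are retained during selection. They stain weakly for HLA-G, although physical trapping may also contribute. Another column can retain them again, and a cytometer may either exclude them from its gate or score them as positive.

Now consider lysis. Let fragments be a fraction p of all objects, each containing r times the RNA of an EVT. Fragments contribute pr units and EVTs contribute 1 − p, giving:

Fragment share of RNA = pr/(pr + 1 − p).

If nuclear number suggests r = 10, then p = 0.03 gives about 24%. That value of r is an assumption, but it shows how rare objects can distort a profile. We must reduce p before lysis, using a property that distinguishes the populations. Size does, and the procedure follows.

1. Collect the eluate in about 1 mL of chilled buffer.
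2. View a Hoechst-stained sample with bright field and fluorescence. Classify several hundred objects by nuclear number and measure their diameters.
3. Spread the remainder in a dish and pipette out the large multinucleated bodies under the microscope, saving some for reference. If they are too numerous, test a mesh near 20 µm, checking for loss of large EVTs.
4. Count again. Zero fragments among n objects gives a 95% upper bound of about 3/n, or 0.5% for 600.
5. Set aside cells for HLA-G and hCGβ staining. Pellet the rest at 300 × g for 5 minutes at 4°C, wash in cold PBS, repellet and lyse.

Success predicts abundant HLA-G and MMP2 transcripts and far less CGB than in the saved fragments. Direct evidence is sparse, and the mesh and volume are unvalidated, so test that prediction on your own material.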